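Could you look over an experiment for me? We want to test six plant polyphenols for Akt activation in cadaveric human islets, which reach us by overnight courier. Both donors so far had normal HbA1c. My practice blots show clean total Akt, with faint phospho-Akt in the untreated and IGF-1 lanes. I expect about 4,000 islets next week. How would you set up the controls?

Blots like yours often arise because isolated, shipped islets resist insulin and IGF-1, even when the donor was healthy. Sustained mTOR/S6K1 activity inhibits IRS proteins, below the receptor, so I would lower that activity before trying more ligand.

Rest the islets overnight at 37°C in CMRL-1066 with 10% serum and about 5 mM glucose. Pick 150 into 1 mL of the same medium for each condition: vehicle, 100 ng/mL IGF-1, the insulin sensitizer MSDC-0160, and both agents. That last condition is your positive control. Try the sensitizer at 10, 20 and 50 µM. After 90 minutes, wash cold and sonicate in lysis buffer with phosphatase and protease inhibitors.

Express phospho-Akt over total Akt relative to that donor's vehicle. Choose the lowest dose at which the combination clearly beats vehicle and IGF-1 at Thr308 and Ser473, and confirm that phospho-S6 over total S6 drops. Then run each polyphenol with and without IGF-1.

Experience varies between labs, so also try a brief IGF-1 pulse after starvation. If that works reliably, skip the sensitizer.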